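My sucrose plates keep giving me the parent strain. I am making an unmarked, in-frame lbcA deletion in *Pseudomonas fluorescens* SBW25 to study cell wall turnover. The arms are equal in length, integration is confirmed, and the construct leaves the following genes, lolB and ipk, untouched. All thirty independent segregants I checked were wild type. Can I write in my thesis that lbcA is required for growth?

That claim could mislabel a dispensable gene. Your screen only puts this allele's frequency below roughly 3/30, or 10%, with 95% confidence. In-frame deletions can still reduce expression of essential downstream genes such as lolB and ipk.

Replace lbcA with aacC1 facing lolB, carrying its own promoter and no terminator. Preserve lolB's translation signals, counterselect with gentamicin present, confirm loss of vector and target, and never excise the cassette.

This follows limited precedent at the same *P. aeruginosa* locus. Downstream rescue remains an untested explanation, so compare both transcripts with your parent's.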